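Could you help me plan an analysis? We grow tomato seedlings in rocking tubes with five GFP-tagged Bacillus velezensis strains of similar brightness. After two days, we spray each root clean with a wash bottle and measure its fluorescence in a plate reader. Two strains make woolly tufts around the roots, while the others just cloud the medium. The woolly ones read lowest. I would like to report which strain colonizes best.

Your spray may strip those tufts, and the reader cannot detect discarded biofilm. Repeat with two slow dips for every strain, photographing spare roots before and after.

Also measure spread. Move at least six colonized, dipped seedlings per strain into fresh tubes, each beside a sterile seedling, with no other inoculum. Rock for 48 hours, dip the new roots, and read their background-corrected fluorescence per millimeter.

If the rankings conflict and the photographs show heavy shedding, treat the direct readings as minimums and favor the strains that best colonize the new root.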